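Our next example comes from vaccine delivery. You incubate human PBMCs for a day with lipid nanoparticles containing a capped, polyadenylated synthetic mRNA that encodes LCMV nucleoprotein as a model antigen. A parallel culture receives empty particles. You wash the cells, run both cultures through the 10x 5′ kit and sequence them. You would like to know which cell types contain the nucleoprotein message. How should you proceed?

The name LCMV may make you hesitate. RNAs made by an arenavirus vector lack poly(A) tails, which tempts people to dismiss standard libraries, even though oligo-dT does capture those RNAs. But look at what we delivered. This message has a tail, so the question never arises, and it is primed like any cellular mRNA. Proceed as you would for any transgene. Add its sequence to the reference, align both cultures, check background in controls and empty droplets, and report the positive fraction of each cell type.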